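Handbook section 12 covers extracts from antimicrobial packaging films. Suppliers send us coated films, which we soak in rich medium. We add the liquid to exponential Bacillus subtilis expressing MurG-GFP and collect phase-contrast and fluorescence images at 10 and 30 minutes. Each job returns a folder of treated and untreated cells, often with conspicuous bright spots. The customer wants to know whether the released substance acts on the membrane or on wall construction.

1. Include valinomycin with 300 mM KCl, vancomycin, nisin and matching medium controls, because the qualitative reference patterns need local verification.
2. Never assign a target from large foci. Lipid II binders cause them, but so does valinomycin, because depolarization clusters the fluid domains holding MurG.
3. Score the remaining fluorescence in phase-dense cells, because the drugs differ there. Valinomycin spares some small foci, vancomycin removes them, and nisin also raises cytosolic signal.
4. Confirm with DiSC3(5), GFP-MinD and MreB motion before reporting, because these test mechanism more specifically.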